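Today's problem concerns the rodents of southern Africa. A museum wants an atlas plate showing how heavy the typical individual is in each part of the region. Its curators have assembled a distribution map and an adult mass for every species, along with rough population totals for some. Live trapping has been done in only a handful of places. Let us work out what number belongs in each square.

A distribution map is drawn around scattered records, so it encloses strongholds and nearly empty country alike. Dividing population by that area can let a locally rare rodent dominate your square. Instead, count every species present once: add their log masses and divide by the number of species. This adds little bias unless local abundance varies with mass, whereas crude weights can add substantial error. Support comes mostly from birds, so check that relationship at the trapping sites, and use abundance weights only if they predict held-out catches' mean log mass better.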